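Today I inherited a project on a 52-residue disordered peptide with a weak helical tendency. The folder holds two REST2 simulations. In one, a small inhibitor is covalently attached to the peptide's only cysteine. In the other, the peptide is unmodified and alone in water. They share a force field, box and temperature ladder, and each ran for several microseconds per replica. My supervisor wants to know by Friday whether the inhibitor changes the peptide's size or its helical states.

My first thought is to subtract one run's averages from the other's. Is anything wrong with that?

Such comparisons can mislead when a ligand comes and goes within a single run and the unbound frames are treated as the free protein. Those frames can be too expanded, making binding look like compaction. But this inhibitor is covalently attached, so there are no unbound frames, and my reference is already a separate, matched ligand-free run. The direct comparison is right, and I can work with the files I have.

First, I will take the unscaled replica from each run and discard equilibration. Every remaining frame of the modified peptide counts as bound, so I need no contact cutoff.

Second, I will calculate the radius of gyration (Rg) over the same peptide atoms in both systems. Including the inhibitor's atoms would alter the number even if the chain had not moved.

Third, I will report ΔRg = Rg(modified) − Rg(unmodified). I will get each uncertainty by blocking and take the square root of the sum of their squares. If the difference falls within that error, I will write that there is no detectable change in mean size.

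Fourth, I will address helicity, since a steady mean size can conceal a shift between states. For each frame I need Sα = Σ(1 − x⁸)/(1 − x¹²), where x is each six-residue window's RMSD from an ideal helix divided by 0.8 Å. Then I can plot F = −RT ln P(Rg, Sα) for both runs on the same axes.

Fifth, I will mark out a compact helical state, putting the Sα boundary just above the unmodified peptide's main minimum and the Rg boundary around the compact basin. I will compare its two populations with blocking errors, then move both boundaries to see whether the answer holds.

On Friday I will present the differences as the inhibitor's predicted effect in this force field.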